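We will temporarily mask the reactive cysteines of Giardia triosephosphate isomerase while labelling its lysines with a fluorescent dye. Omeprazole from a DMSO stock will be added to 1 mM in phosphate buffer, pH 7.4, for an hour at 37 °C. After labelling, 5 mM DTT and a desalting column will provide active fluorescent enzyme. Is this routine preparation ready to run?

The mask has been chosen for its behaviour under conditions that this protocol doesn't reproduce. When a reagent's activation is skipped, the linkage can change, and its removability has to be established afresh. Here the expected disulfide comes from acid-activated omeprazole, whereas yours stays neutral throughout. You would spend the batch making fluorescent but largely inactive protein.

Applied this way, omeprazole blocks the enzyme's cysteines with adducts that survive reduction, probably because sulfur bonds to carbon 2 of the benzimidazole. DTT quenches leftover drug, yet neither thiols nor activity return.

Please substitute a reagent that forms disulfides directly, such as methyl methanethiosulfonate, and try it on a small aliquot. Measure activity and, after desalting, Ellman's thiols before and after 15 minutes with 5 mM DTT. Commit the batch only if both recover.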